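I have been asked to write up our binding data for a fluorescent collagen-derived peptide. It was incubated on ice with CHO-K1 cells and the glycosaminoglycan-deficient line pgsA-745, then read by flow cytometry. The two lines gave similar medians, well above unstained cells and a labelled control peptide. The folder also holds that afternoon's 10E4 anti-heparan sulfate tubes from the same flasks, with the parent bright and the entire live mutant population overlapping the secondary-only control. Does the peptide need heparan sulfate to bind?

What could make equal binding misleading? A mutant stock can contain cells that make heparan sulfate (HS), even at low passage, and they can take over within weeks. If a fraction f binds like the parent, the difference in mean signal shrinks to (1 − f) times its true size. With such a culture I would have to subclone and repeat the assay before concluding anything.

The 10E4 tubes settle that question. They came from the flasks used for binding, on the same day, and they report on individual cells. The parent is bright, so the antibody worked, and the mutant has no positive subpopulation. Mixing does not explain these data, and I have no reason to subclone.

I will do the ordinary analysis, subtracting each line's unstained median and comparing the corrected values across replicates. The low control peptide signal argues against assay background. I will write that binding is HS-independent under these conditions. I will keep the claim to HS, because the antibody says nothing about other glycans or sulfated lipids.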